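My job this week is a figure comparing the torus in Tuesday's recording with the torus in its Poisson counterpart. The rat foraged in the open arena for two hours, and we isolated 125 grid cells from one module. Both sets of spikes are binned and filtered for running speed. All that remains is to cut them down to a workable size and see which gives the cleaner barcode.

A quick random subsample could wrongly tell me that only the simulation has a torus. Recordings reveal theirs at high activity, whereas plain Poisson cells fare better at random times. So my figure needs both selections for both datasets, with 15,000 top-activity vectors, 15,000 random vectors, and identical processing. I will also sample a control both ways, multiplying its simulated rates by a shared, rectified, mean-one oscillation at our recorded frequencies. It ought to behave like the rat. If the order switches between selections, my caption will say so.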